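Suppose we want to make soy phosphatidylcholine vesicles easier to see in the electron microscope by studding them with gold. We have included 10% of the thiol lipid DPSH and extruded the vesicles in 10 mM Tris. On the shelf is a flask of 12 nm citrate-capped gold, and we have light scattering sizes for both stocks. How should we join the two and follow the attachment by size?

Make the vesicles positive before they meet the gold. DPSH's phosphate leaves the membrane negative, so simple mixing fails: citrate gold is repelled before it can touch sulfur. Reformulate with phosphatidylcholine, cationic DOTAP and DPSH, starting near 65:25:10 by mass, and confirm a positive zeta potential. Stir 100 µL of vesicles (3 mg/mL) into 220 µL of colloid (1 mM gold atoms) for two hours. Look for a Z-average increase of roughly two gold diameters, without free gold or aggregate peaks. DOTAP also binds gold, so claiming covalent attachment requires a thiol-free control.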